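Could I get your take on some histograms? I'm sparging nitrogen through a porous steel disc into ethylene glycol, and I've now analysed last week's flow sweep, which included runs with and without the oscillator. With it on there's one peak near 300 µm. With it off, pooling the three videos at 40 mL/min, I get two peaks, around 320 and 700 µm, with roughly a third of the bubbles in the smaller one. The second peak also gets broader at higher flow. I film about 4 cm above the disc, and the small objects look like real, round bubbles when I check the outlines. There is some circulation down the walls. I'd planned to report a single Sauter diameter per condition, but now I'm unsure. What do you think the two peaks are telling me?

Most likely, the 320 µm peak is close to the size your pores release, and the 700 µm peak comes from bubbles merging at the disc or growing at a few dominant pores. That fits the broadening with flow, and suggests the oscillator suppresses the large population. A 700 µm bubble holds about ten small ones, so this is more than simple pairwise merging.

Before settling on that, plot the three videos separately in recording order, and mark when the oscillator first ran.

- If the small peak appears only after that, or all three videos came afterwards, it may be carryover, especially as it sits so near your oscillated peak. In viscous liquids, pulsing probably wets and narrows the pores, leaving some steady bubbles small for half an hour or possibly until the disc is dried. To check, clean and dry the disc, then record the whole steady sweep before any oscillation, with equal settling times. Repeat 40 mL/min afterwards, keeping it separate. If the peak follows high-flow runs instead, give every run the same steady purge.

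- If both peaks appear before any oscillation, film at the disc and 1 cm above it. Large bubbles becoming commoner with height indicate coalescence, which lower flow should reduce. Large bubbles leaving fixed spots indicate dominant pores or, at the rim, a seal that needs reseating.

- If the small bubbles drift down or sideways, circulation is inflating their count. In glycol they rise at only about 4 mm/s, so they are easily carried round again, even from an earlier run. Let the liquid clear with the gas off, then restart and see whether their share builds up. If so, film nearer the disc.

You can still report the Sauter diameter, which remains the right average for area per gas volume. Your peak positions give roughly 660 µm, with the small bubbles holding only about 5% of the volume and 10% of the area. Removing them would barely change it, but carryover could shift the large peak too, so take your baseline from videos made before any oscillation.

Calculate it per video from all the bubbles, and give the mean and standard deviation. Alongside it, show the histograms and the fraction below the trough, using one cutoff (perhaps 500 µm) across the sweep.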